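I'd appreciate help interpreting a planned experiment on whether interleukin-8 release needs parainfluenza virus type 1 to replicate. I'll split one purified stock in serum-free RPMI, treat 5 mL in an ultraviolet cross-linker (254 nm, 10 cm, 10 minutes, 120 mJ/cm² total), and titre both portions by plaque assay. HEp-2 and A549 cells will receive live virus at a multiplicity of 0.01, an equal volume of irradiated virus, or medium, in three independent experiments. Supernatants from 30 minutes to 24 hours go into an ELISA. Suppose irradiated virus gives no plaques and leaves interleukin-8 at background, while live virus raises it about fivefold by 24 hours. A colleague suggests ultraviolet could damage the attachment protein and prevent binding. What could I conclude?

Both inocula begin with the same particles and any contaminants left after purification, so the question is what irradiation takes away. At 254 nm, RNA is a much more vulnerable target than protein. A single lesion in a genome of roughly 15,000 bases can end infectivity, whereas abolishing attachment means disabling a large share of the many haemagglutinin-neuraminidase spikes on each particle. Your 120 mJ/cm² is an ordinary inactivating dose, and its delivery over ten minutes produces negligible heat. Some protein damage is possible, but the near-total loss of binding needed to erase the response is unlikely. Comparing haemagglutination titres of the two portions would answer your colleague cheaply, and would also reveal substantial loss of particles to the dish.

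Once on the cells, irradiated particles should therefore still attach, but their damaged genomes will support little transcription or copying. Live virus goes on to make RNA, proteins and progeny. At a multiplicity of 0.01, only about 1% of cells initially receive an infectious unit, so the negative result applies to a small input. It cannot exclude a response to much larger numbers of particles, including those that live infection generates. That limits how far you can generalise, but amplification is still a consequence of replication.

From there, interleukin-8 is secreted, accumulates in the medium and is measured identically in each group. It is fairly stable, so an appreciable early burst triggered by attachment should have appeared in your early samples or persisted into later ones.

You could reasonably conclude that, at this dose and over 24 hours, the interleukin-8 rise requires replication-competent virus, and that the incoming particles alone are insufficient. Lost binding is an unlikely explanation. Because ultraviolet blocks viral gene expression as well as genome copying, the experiment does not identify which of those steps, or which of their products, triggers the release.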